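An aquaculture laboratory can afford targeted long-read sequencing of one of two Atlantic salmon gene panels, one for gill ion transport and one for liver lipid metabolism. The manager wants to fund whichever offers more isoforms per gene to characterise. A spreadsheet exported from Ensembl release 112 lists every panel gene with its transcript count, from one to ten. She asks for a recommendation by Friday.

The counts end at exactly ten, as they do throughout this release. That suggests a retention limit, although the cause is unconfirmed. Check the endpoint in the full annotation, then consider what a limit would do.

A gene that would otherwise have T annotated transcripts is recorded as min(T, 10). Genes below ten lose nothing. If a fraction p of a panel sits at ten, and those genes lose e transcripts on average, then:

uncapped mean = recorded mean + p × e.

The spreadsheet supplies p but cannot supply e. If p were 0.2 and e were 5, a whole isoform per gene would be hidden, enough to overturn a close ranking.

Give the manager two figures per panel: the fraction at "ten or more" and the mean among the remaining genes. The second does not estimate the whole panel's mean. Compare the panels by a permutation Wilcoxon test stratified by expression, with the tens removed and again with them tied highest. If the verdict changes, the funding choice depends on uncertain counts. Look those genes up in an independent annotation or existing long reads before committing the money.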